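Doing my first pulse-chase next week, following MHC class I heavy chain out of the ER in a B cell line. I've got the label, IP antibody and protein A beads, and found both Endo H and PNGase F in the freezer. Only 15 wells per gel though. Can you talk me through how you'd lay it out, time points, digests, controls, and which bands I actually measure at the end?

I'd chase for 0, 15, 30, 60, 120 and 240 minutes and use Endo H, since resistance marks arrival in the medial Golgi. Six mock and Endo H pairs take 12 wells, leaving three for markers, an isotype control IP and a PNGase F digest of extra 120-minute sample.

Check your antibody first. For human cells, W6/32 binds protein A and sees assembled class I, so its signal may rise early. HC10 sees free heavy chains and largely misses the exported pool.

- Allow about 2 million cells per IP, for eight IPs. Starve for 30 minutes without methionine and cysteine, using dialysed serum.
- Pulse as one batch for 10 minutes at 37°C, at 10 million cells and about 0.25 mCi per ml. Spin and resuspend in warm medium with 2 mM each of unlabelled methionine and cysteine.
- Take each aliquot into ice-cold PBS. Lyse in 1% NP-40 with protease inhibitors, spin, preclear, immunoprecipitate for two hours at 4°C and wash four times.
- Boil the beads in 0.5% SDS with 40 mM DTT, then split the eluate so pairs match. Digest for one to two hours at 37°C in the supplied buffers, adding 1% NP-40 for PNGase F.
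- Run a 12% gel, dry it and phosphorimage.

Measure the two heavy chain bands in each Endo H lane: resistant at about 44 kDa and sensitive at about 41 kDa, with a larger gap in mouse. Subtract background and plot resistant divided by their sum, which corrects for uneven recovery. Half is often resistant by 30 to 60 minutes, depending on the allele. The PNGase F lane marks the deglycosylated position, and the 12 kDa band is beta-2 microglobulin. Endo H leaves one GlcNAc per site, so if its product sits fractionally above the PNGase F band, still count it as sensitive.

Time zero should be almost fully sensitive, so suspect the digest if it isn't. Test both freezer enzymes on RNase B this week, before committing any label.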